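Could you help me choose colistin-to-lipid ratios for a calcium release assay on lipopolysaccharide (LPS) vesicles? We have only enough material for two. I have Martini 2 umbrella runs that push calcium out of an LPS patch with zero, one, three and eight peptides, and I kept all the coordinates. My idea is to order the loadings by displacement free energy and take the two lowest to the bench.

Hold off on ranking. Your depleted patches may have frozen, which takes less calcium loss as colistin increases and could invert the order despite good convergence.

Average calcium, LPS core and headgroup-water positions into separate lateral maps over each window's last microsecond. Then compare phosphate root mean square fluctuations with unbiased, peptide-free LPS. Pinpoint water density plus reduced motion indicates freezing.

Rank only across depletions where all four systems remain mobile. That safeguard is unproven, so check the direction atomistically. If no shared range survives, choose two widely spaced ratios instead.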